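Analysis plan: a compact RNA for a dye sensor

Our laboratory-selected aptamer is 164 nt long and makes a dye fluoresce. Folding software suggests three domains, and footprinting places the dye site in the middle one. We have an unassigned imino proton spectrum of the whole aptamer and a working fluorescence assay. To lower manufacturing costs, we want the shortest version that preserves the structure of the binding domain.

Above all, we will keep shortening after a construct fails, and we will settle the final ends one nucleotide at a time. A strand left over from a cut helix can mispair, so a deeper cut may restore the fold. One or two terminal residues can also support distant structure without prediction or footprinting revealing it. Cutting at modelled boundaries and stopping at the first failure could therefore leave an oversized or misfolded sensor.

1. We will record a full-length 1D imino reference in 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K. Mild acidity helps expose noncanonical signals. All constructs will be measured identically.

2. We will remove 10, 20, 30 and 40 nt from both ends together, continuing to the binding region and accounting for residues added for transcription.

3. We will score gained and lost peaks. One clear new peak makes a construct suspect. Flank signals may disappear, but core signals must stay. A peak provisionally counts as core if any shorter construct shows it at its full-length position.

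4. We will recombine primers to make asymmetric constructs in 10-nt steps, including some shorter than those that failed. Returning native peaks will mark promising boundaries.

5. Where neighbours bracket a change, such as extra peaks in the longer and missing peaks in the shorter, we will scan between them even if both fail. With one end fixed, we will extend the shorter construct by single nucleotides, then try trimming the opposite end.

6. We will select the shortest construct with every core peak and no new ones, overlay its imino NOESY on the parent's, and assay fluorescence. Only then will models consistent with the observed noncanonical pairs guide assignment.

Support for this approach is narrow and comes from magnesium-free conditions, so we will repeat the final comparison in sensor buffer. Matching spectra do not prove identical tertiary structure, and if the aptamer is really one domain, it may have no separable core.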